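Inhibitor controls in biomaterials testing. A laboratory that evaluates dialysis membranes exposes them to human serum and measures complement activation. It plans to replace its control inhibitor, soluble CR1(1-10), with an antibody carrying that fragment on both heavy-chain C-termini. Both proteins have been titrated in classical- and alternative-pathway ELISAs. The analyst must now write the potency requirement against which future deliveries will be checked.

The usual approach counts two domains and requires twice the potency, which understates alternative-pathway activity roughly three- to sixfold. Tethered CR1 units probably engage neighboring C3b molecules, while classical-pathway assays show no comparable synergy. Write two requirements instead. For each pathway, divide the monomer's molar IC50 by that of the intact fusion, using the same plate and serum dilution. Expect about 6-12 for the alternative pathway and about 2 for the classical. These guides come from one protein family, so confirm them with verified material. A delivery giving 2 in both may have lost bivalency.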